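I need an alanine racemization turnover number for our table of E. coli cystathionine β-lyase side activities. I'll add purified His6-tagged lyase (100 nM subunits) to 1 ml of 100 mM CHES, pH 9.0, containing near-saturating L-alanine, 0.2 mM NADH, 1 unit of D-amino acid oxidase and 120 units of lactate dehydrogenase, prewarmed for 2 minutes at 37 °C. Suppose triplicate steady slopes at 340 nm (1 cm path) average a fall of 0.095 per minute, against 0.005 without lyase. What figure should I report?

The absorbance reports NADH consumption, so pyruvate made directly from L-alanine would look like racemization. However, the lyase makes pyruvate by eliminating a β leaving group, and alanine has none. It could transaminate alanine, but that leaves the cofactor as pyridoxamine phosphate and, without an amino acceptor, stops after about 0.1 µM pyruvate. Your net signal is about 14.5 µM every minute, over a hundred times that amount, so this cannot plausibly explain a steady slope. Without racemization you would expect roughly the blank rate, which already covers D-alanine contamination and background NADH loss. Omitting the oxidase would confirm this easily.

The coupling should also keep up. The flux is about 0.0145 units, against a nominal 1 unit of oxidase and 120 of dehydrogenase, so I would expect a short lag followed by the true rate.

The net slope of 0.090 per minute, divided by 6,220 per molar per centimetre, gives 14.5 µM per minute, with one NADH consumed per D-alanine. Dividing by 0.1 µM subunits gives 145 per minute. Report about 2.4 s⁻¹ per subunit, as the apparent turnover number for L- to D-alanine at pH 9.0 and 37 °C with near-saturating substrate.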